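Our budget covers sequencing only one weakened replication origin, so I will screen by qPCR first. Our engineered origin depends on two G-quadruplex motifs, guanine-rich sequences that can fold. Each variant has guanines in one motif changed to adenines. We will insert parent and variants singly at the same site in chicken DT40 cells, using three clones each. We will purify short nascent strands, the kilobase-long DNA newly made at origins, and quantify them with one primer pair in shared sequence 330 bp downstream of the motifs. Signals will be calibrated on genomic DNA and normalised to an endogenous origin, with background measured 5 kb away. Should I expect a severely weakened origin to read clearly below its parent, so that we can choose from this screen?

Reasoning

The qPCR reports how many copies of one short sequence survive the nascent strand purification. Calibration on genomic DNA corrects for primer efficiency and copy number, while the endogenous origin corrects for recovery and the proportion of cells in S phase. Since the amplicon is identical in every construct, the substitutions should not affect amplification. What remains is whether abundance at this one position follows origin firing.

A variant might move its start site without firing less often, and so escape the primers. Kilobase strands might seem to make position unimportant, but limited experimental evidence suggests something the design would not reveal: the signal can vary substantially over less than 200 bp. What matters, then, is whether the constructs are measured at equal distances from the motifs that anchor initiation. Here they are, because substitutions leave the length of the intervening DNA untouched. Whatever fraction of the peak is lost by measuring 330 bp away should apply to parent and variants alike, and nothing in these edits gives a particular reason to expect relocation.

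Background could compress the difference, but the site 5 kb away measures it. For illustration, a parent at ten times background that lost ninety percent of its activity would fall to about twice background. That is more than two PCR cycles, comfortably above ordinary technical variation.

A severely weakened origin is very likely to read well below its parent. One primer pair compares these constructs fairly, so go ahead and choose a variant whose three clones agree on a large reduction.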